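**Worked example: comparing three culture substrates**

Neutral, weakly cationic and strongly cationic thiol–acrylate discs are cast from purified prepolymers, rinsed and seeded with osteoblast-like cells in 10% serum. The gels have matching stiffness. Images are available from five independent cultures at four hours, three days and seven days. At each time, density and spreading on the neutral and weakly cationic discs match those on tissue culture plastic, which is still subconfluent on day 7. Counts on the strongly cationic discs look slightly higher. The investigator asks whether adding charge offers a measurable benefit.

Begin with the controls. When briefly rinsed neutral gels carry far fewer cells than plastic while highly cationic gels do well, the apparent benefit of charge can be inflated. Leachable material probably hinders attachment, and strong charge hides the harm. That pattern calls for dialyzing the finished gels and comparing them with rinsed ones.

Here the neutral and weakly cationic discs already equal plastic in both cell number and spreading, from the first hours onward. There is no suppressed baseline for charge to rescue, and the agreement cannot be put down to every surface having filled up. The standard analysis is appropriate without further processing.

1. Convert each live count to a density by dividing by the field area.
2. Average across fields and then across discs, leaving one value per substrate, time and independent culture. The five cultures are the replicates.
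3. Plot the individual values, connecting those from the same culture.
4. Compare the three gels at the planned endpoint by ANOVA, treating culture as a blocking factor. Inspect the residuals, and take logarithms if the variance rises with density.
5. Compare each cationic gel with the neutral gel using Dunnett's adjustment. Express the effect as cationic density divided by neutral density, with a 95% confidence interval.
6. Analyze spread area and circularity (4π × area/perimeter²) in the same manner. Consult the four-hour counts to see whether any advantage begins at attachment or develops afterward.

An interval lying wholly above one supports a benefit of charge, whose practical value depends on its size. An interval that includes one means that no benefit has been demonstrated, and its upper end shows how large a gain remains plausible. In either case, these cells colonize the neutral gel well in serum-containing medium, and it is a sound choice of substrate under those conditions.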